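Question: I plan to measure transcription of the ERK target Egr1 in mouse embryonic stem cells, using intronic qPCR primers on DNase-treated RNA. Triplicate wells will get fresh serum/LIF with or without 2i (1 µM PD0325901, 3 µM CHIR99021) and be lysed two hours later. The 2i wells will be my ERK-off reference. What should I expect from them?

Best answer: Old messenger RNA won't blur the comparison, because intronic primers detect newly made transcripts.

An "off" reference does invite suspicion, as a small remainder can make it read high. In the microbe Haloferax, an uninduced fluorescent protein can still dot stationary cells as often as an induced one, probably because a spot takes so little material. The equivalent in 2i is that CHIR can bring phosphorylated ERK back from about eight hours. Experience varies between labs, so people running overnight assays should check by blotting and use PD alone in serum/LIF.

That recovery takes time, though, and you harvest at two hours. Phosphorylated ERK stays undetectable for roughly the first four, and Egr1 transcription follows ERK within minutes. Expect a much lower signal than in the uninhibited wells. Keep 2i as your reference, and feed and lyse on the schedule you describe.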